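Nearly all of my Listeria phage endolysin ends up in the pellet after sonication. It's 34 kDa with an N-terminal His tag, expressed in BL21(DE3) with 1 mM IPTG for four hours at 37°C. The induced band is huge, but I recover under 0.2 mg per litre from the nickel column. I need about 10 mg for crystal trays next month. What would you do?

I'd slow expression down, since those conditions are very likely driving it into inclusion bodies. Grow to an OD600 of 0.6, cool to 18°C, then induce with 0.1 mM IPTG overnight. Compare 50 mL cultures at 16, 20 and 25°C, running equivalent total, soluble and pellet samples on a gel. Even 2 mg per litre makes this a manageable six to eight litre prep.

The protein may also be sticking to debris, as basic endolysins can in low salt. Lyse in 50 mM Tris, pH 8, 500 mM NaCl, 10% glycerol and 10 mM imidazole with a nuclease. Wash your existing pellet with 1 M NaCl today: if that releases the band, salt is your fix. Check for unbroken cells under the microscope too, and sonicate longer on ice if there are many.

Start cloning a cleavable MBP or SUMO fusion now as insurance, along with the separate catalytic and wall-binding domains, using AlphaFold to choose boundaries. The domains often crystallize more readily without their flexible linker.

If nothing is soluble within two weeks, dissolve washed inclusion bodies in 6 M guanidine, purify on nickel and refold by dilution to below 0.1 mg/mL in buffer with 0.4 M arginine, adding zinc if your enzyme needs it. Before setting trays, confirm a single gel filtration peak and lysis of Listeria innocua.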